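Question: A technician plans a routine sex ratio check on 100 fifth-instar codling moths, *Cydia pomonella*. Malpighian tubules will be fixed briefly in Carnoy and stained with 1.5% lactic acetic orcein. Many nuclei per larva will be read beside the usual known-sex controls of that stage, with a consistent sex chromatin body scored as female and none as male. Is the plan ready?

Model answer: Males are being identified by what they lack, which is unsafe wherever development conceals the same feature in females. In *Lobesia botrana*, for example, the W body is clear in third instars but tiny or absent in large fifth-instar nuclei. Late scoring there can undercount females, so younger larvae or gonads are needed.

That error requires the body to become inconspicuous as ploidy rises. In *C. pomonella* it remains large and single at high ploidy, so fifth-instar females are readily recognised, and a negative read against the routine controls indicates a male. The plan is ready to run as written.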